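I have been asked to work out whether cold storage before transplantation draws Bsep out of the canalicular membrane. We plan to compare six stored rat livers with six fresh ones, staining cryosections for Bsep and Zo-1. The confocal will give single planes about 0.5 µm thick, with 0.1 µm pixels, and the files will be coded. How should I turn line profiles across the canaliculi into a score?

My first thought is to read the middle of each profile as membrane. But that means taking a thin slice through a partly hollow structure. Wherever a sampling window holds an unknown mixture of surface and empty space, its brightness depends on how much surface it caught as well as on how much label the surface carries.

My plane could cross packed microvilli in one canaliculus and open lumen in the next, so a dim center needn't mean that Bsep has left. That is probably why center/cytoplasm and inside/total scores separate groups relatively poorly. With either, I could call storage harmless when it isn't.

I need a place where another marker tells me that membrane is in focus, and two equally bright Zo-1 peaks provide it. So I'll measure Bsep at the junctions and leave the center out.

I'll take perpendicular profiles, 8 µm long and 0.3 µm wide, across straight, unbranched canaliculi. I'll choose them on Zo-1 alone, requiring peak heights within 15% and a valley below 20% of the lower peak. Summing both sides, I'll collect Bsep in a 0.5 µm window on each peak (M), the next 0.5 µm outward (N), and a 1 µm window deeper in the cytoplasm (F). My score, averaged for each liver, will be M/(N + F), which falls with retrieval.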